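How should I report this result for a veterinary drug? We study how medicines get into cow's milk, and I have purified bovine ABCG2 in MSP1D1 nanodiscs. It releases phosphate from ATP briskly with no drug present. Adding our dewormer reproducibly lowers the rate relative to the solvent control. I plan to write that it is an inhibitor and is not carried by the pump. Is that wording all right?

That wording could label a drug that is pumped into milk as one that is not. Hydrolysis falls whenever drug-loaded transporters cycle more slowly than empty ones, even if they are moving the drug. Because nanodiscs can accelerate the empty cycle, they can turn stimulation into suppression. With human ABCG2, the substrate topotecan stimulates in liposomes but slows hydrolysis in nanodiscs, probably because the protein closes more slowly around it. The evidence covers very few substrates, so check your bovine protein directly.

1. On one preparation, run solvent alone, a dewormer concentration series, a known stimulator and a known inhibitor. Start at 37 °C with 2 mM ATP and 10 mM MgCl₂. Try 50 µM estrone-3-sulfate as the stimulator, since it accelerates human ABCG2 even in discs.
2. Confirm the decrease in a fresh reconstitution.
3. Repeat in proteoliposomes, comparing absolute rates as well as fold changes.
4. Measure ATP-dependent vesicle uptake of the dewormer itself, because competition with a labeled probe cannot prove transport.

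Until then, write only that it lowers ATP hydrolysis in nanodiscs.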